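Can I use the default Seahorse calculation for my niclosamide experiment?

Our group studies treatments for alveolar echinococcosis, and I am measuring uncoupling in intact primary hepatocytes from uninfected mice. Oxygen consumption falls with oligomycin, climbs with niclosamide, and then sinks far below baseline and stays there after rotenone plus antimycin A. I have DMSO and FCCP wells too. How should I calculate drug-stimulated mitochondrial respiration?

Subtract each well's steady rate after rotenone plus antimycin A from its rate after niclosamide, just as the default calculation does. Process your controls identically and compare them.

You would need another approach if the inhibitors left the trace unchanged, which has been reported for intact Echinococcus multilocularis germinal layer cells. The leftover rate could then include mitochondrial activity. You are measuring mouse hepatocytes whose respiration falls and stays low, so you have a usable estimate of non-mitochondrial consumption. Go ahead with the ordinary correction.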